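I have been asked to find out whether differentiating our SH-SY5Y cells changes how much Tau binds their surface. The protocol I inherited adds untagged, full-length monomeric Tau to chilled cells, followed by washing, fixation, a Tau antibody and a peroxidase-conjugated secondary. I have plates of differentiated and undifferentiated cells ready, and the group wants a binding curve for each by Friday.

Could the peroxidase interfere with binding? That would concern me if a bulky enzyme were fused to Tau's N-terminus, where it can abolish surface binding, apparently by masking a binding region. But my Tau is untagged, and the enzyme arrives on an antibody after binding and fixation are over. There are no orientations to compare.

I will follow the protocol as written, titrate Tau on both cultures, subtract the signal from wells given no Tau, and normalize to cell number. Then I can compare the curves directly.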